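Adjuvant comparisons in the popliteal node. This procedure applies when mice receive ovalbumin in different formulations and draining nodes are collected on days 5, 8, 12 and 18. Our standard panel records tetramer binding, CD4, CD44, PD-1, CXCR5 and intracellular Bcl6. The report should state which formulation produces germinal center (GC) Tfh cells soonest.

1. Count GC B cells and image GL7+ IgD-negative areas at every harvest. T cells can become PD-1^hi CXCR5^hi before GCs exist, so ranking adjuvants by that gate may merely reward fast priming.
2. Apply fixed CXCR5-negative, intermediate and high gates to antigen-specific CD44^hi CD4+ cells, so that groups remain comparable.
3. Record Bcl6 mean fluorescence intensity (MFI). Early and mature cells are both positive, but mature cells carry far more.
4. From the MFIs, compute (high − naive) / (intermediate − naive). Expect roughly 1 before GCs and much more at their peak. List raw MFIs too, because the denominator may shift.
5. Date GC-Tfh onset to the first harvest with both GCs and Bcl6 clearly above intermediate. Confirm that these cells then follow GC B cell frequency, as a GC population should.
6. Pilot each formulation to measure the rise. The pattern comes from influenza-draining nodes, reports elsewhere are mixed, and protein immunization may keep another schedule.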